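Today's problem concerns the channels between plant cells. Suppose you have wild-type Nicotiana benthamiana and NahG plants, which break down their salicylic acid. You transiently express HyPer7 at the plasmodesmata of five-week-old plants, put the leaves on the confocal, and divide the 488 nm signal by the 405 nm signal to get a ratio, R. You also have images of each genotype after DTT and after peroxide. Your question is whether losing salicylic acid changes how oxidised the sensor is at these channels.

You will be tempted to call each genotype's DTT ratio zero. But in salicylic-acid-depleted leaves, DTT can drive the ratio up within minutes, probably because reductive stress provokes peroxide production. A normal resting ratio gives you no warning.

Try some imaginary numbers. With R at 1.2, a maximum of 3.2 and a minimum of 0.7, you get 20%. Let that minimum rise to 1.4, and the same leaf scores about minus 11%.

So first, and above all, check the direction. Infiltrate 10 mM DTT or mock solution in every genotype, compartment and condition, and read at three minutes. If DTT does not lower the ratio, throw that reference out, even if it is stable.

Second, get an independent floor. Co-express ascorbate peroxidase, or APX, targeted to plasmodesmata, and verify it against a control without the enzyme in each background. Your Rmin comes from whichever single treatment reproducibly goes lowest.

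Third, keep those treatments apart. Adding DTT to peroxidase-overexpressing tissue can also raise the ratio.

Fourth, measure Rmax with 10 mM peroxide in leaves without added APX, which would suppress the response. Confirm saturation in each group from 0.1 to 10 mM, and read at about three minutes, before oxidation fades.

Fifth, if NahG has no valid floor, compare the maxima. If they are similar, use wild-type endpoints for everyone, match sensor, leaf stage and settings, and call the scale wild-type-referenced. If they differ, report ratios relative to wild-type mock.

Sixth, calculate 100 × (R − Rmin)/(Rmax − Rmin). This is an index, and it gives neither a concentration nor a true oxidised fraction. Check that resting means lie between the endpoints and that any genotype difference shows in the raw ratios.

The evidence covers one species, transient expression and one DTT dose, and the mechanism is inferred. Wherever DTT goes as low as APX, you can keep using it.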